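# The Lonza kit protocol gives about 20-fold more Leishmania transfectants than Tb-BSF, even with Cas12a cutting

When building pooled libraries in Leishmania, it is natural to rely on Cas12a for efficiency and repeat routine transfections in homemade Tb-BSF buffer. However, in L. mexicana promastigotes expressing AsCas12a ultra and T7 RNA polymerase, the Lonza Basic Parasite Nucleofector kit protocol gives about 20-fold more transfectants per cell on the same instrument and program. With 10⁸ cells and the right crRNA, rates reach roughly 1%, including for small pooled libraries.

Why the kit protocol wins is unknown. Reagent, cuvette and volume (120 versus 250 µL) all differ, so adopt all three.

1. Target the 18S rRNA locus with crRNA-4. In Tb-BSF, directing Cas12a to cut with crRNA-1 raises integration about 25-fold for 600 nt homology arms, and crRNA-4 is about fourfold better than crRNA-1. Even a neighboring guide can be hundreds of times worse.
2. Use a linear donor, such as PacI-linearized pTB105 with its 350 nt arms. Don't lengthen the arms. In Tb-BSF, 60 nt works as well as 600 nt with cutting, but fails without it.
3. For each cuvette, combine 10 µg of donor and 10 µg of T7-driven crRNA-4 template DNA in 20 µL of ultrapure water.
4. Resuspend 10⁸ cells in 100 µL of kit reagent and add the DNA. Pulse once in the kit's own cuvette, using program X-001 on a Nucleofector 2b.
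5. Before scaling up, run one cuvette with your library and immediately plate limiting dilutions for selection. Efficiency equals −ln(fraction of empty wells) divided by input cells per well.
6. Calculate cuvettes as variants × coverage ÷ (10⁸ × efficiency). At 1%, 10,000 variants at 500-fold coverage need five cuvettes. With thousands of variants, use your measured rate and check representation by sequencing.

Start with this protocol in other Leishmania species too, but don't assume the same gain or rate there, or with other instruments or programs. Integration with crRNA-4 in Tb-BSF works in L. donovani, L. mexicana and L. major, best in L. donovani and worst in L. major. In those two species, expect roughly a fifth of library clones to carry more than one guide.

Tb-BSF remains adequate for single constructs and for small libraries it can cover. When you need millions of independent transfectants, start with a few kit cuvettes of 10⁸ cells each instead of repeating routine Tb-BSF transfections.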